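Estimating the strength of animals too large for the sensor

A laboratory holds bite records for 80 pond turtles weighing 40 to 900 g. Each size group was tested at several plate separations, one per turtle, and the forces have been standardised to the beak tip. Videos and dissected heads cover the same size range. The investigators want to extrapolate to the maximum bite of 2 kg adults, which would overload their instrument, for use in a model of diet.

Estimate the best opening angle for each size group, and convert the records to peak force before extrapolating. Any error in the exponent grows in effect beyond the measured range. Raw records mix strength with distance from the optimum, and a common force-angle curve can make matters worse. If the optimum narrows with growth, large turtles may be the ones furthest from it, despite their modest gapes.

Use the dissections to calculate fibre length L, pennation φ and in-lever Li at each angle θ, and write

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Here V is muscle volume, Lo is out-lever and Lopt is optimal fibre length. Take peak stress σ and shape β from turtle muscle. Fit the angle where L equals Lopt in each group, aiming for at least eight animals within about 25% of each dissected specimen's mass. Regress this angle on mass, sharing one value only if justified. Multiply each record by its curve's maximum divided by F(θ), then refit and extrapolate with a prediction interval.

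Evidence for a size-dependent optimum is limited to one insect species. Confirm that any trend in the turtles persists without the sparsest groups.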